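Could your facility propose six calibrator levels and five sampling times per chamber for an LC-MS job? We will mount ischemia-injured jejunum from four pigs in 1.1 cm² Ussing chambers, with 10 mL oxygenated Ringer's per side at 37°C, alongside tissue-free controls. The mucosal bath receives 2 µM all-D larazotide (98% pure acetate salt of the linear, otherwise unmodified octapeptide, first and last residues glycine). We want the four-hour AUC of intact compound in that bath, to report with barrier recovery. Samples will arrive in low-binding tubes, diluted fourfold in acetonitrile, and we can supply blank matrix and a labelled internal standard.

A 2 µM bath becomes 500 nM after your dilution, so the top of the range is easy to place. The bottom, and the timing, depend on how quickly the peptide disappears. The job would be wasted if most of it vanished before the second sample, leaving an AUC determined by interpolation.

The glycines deserve a thought here, because glycine is achiral and those ends are unchanged in an all-D peptide. Jejunum is rich in exopeptidases, and injured mucosa sheds them into the bath, so some terminal trimming is possible. However, nearby D residues should hinder cleavage, and you have only 1.1 cm² of tissue acting on 10 mL. Modest loss over hours seems much likelier than disappearance within minutes. A somewhat front-loaded schedule and a range extending to a few percent of the dose would accommodate considerably faster loss too, so a pilot would add little.

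Could trimmed peptide be counted as intact? Losing glycine removes 57 Da, which the mass spectrometer readily distinguishes. Digestion after collection should be stopped by 75% acetonitrile, while your blank matrix and labelled standard address suppression from Ringer's salts and tissue material. Adsorption to the chamber or evaporation during gassing would show in the tissue-free controls, and either would be part of the real exposure you want to report.

I would use calibrators of 0.05, 0.15, 0.5, 1, 2 and 3 µM, expressed as bath concentrations of free peptide. Prepared in blank matrix and diluted like the samples, these become 12.5, 37.5, 125, 250, 500 and 750 nM, covering 2.5% to 150% of the dose. Even a one-hour half-life would leave the last sample within range.

Sample each chamber at 0, 30, 60, 120 and 240 minutes, taking the zero immediately after dosing and mixing. Draw 50 µL into 150 µL of acetonitrile each time, which removes only 2.5% of the bath overall and needs no replacement. Then calculate a trapezoidal AUC for each chamber to pair with its barrier recovery.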